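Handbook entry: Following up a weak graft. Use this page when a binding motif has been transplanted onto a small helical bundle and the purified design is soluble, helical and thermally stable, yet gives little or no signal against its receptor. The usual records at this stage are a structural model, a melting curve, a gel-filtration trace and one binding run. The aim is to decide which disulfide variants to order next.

1. List cysteine pairs throughout the model, sparing receptor contacts and residues that shape the motif. Searching only around the graft assumes the helices are correctly placed, which even a melting point around 70°C cannot show.

2. Always order a scaffold-only pair connecting the far ends of the motif-bearing helices. This is the candidate most easily overlooked. Stiff helices may transmit the constraint to the motif, and the resulting gain can exceed tenfold and surpass that from nearer bonds.

3. Add one pair by the graft junctions and one from the motif to the remaining helix. Evidence is too sparse to say which location usually wins.

4. Assay all variants with the parent, since none can be presumed neutral. Scout from 5 nM to 50 µM, then run twofold dilutions around each estimated KD, because one narrow range may miss large shifts.

5. Check for linked dimers on a nonreducing gel, as two binding sites can imitate higher affinity.

6. Advance the monomer with the best KD and off-rate. Heat resistance does not establish binding geometry.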